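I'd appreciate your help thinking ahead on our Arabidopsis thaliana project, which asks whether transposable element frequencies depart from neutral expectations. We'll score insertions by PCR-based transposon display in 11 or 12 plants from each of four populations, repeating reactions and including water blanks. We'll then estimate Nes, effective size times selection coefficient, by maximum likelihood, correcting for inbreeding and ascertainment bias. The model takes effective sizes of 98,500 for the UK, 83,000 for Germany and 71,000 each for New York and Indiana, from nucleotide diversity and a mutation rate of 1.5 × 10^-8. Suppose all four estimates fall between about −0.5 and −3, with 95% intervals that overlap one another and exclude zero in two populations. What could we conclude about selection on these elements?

My first question is whether those effective sizes could be driving the answer, since they depend on an uncertain mutation rate. But the frequency distribution of insertions informs the product Nes directly. Changing Ne mainly rescales the implied s, and it cannot reverse the sign. Doubling every size would roughly halve s while leaving Nes much the same, so I don't see that threatening the conclusion.

I take population history more seriously. Growth or a recent burst of transposition can produce excess rare insertions without selection, while bottlenecks can remove them, and the North American populations are recent introductions. Correcting for inbreeding and ascertainment doesn't address this. Such effects could shift an estimate near −0.5 to zero, although negative values across populations with different histories give me some reassurance. I would compare the insertion frequencies with presumably neutral variants from the same populations, using the data behind your diversity estimates if suitable.

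I would conclude that the results support weak purifying selection under the fitted model, with a detectable departure from neutrality in two populations. The other two are compatible with both neutrality and similarly weak selection. The implied s is roughly −5 × 10^-6 to −4 × 10^-5, small enough that drift remains important. Nothing here establishes that selection differs among populations, since significance in only two is not evidence of a difference. The estimates also describe segregating insertions, so they say little about strongly harmful ones that were removed quickly.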